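A flow cytometrist who sees staining fade naturally assumes that the protein has left the cell. Yet antibody 11G2 barely stains the protease ADAM10 on dying T cells while the enzyme grows more active. A newly exposed lipid probably draws its binding site down against the membrane.

A microscopist might similarly take ring-shaped staining of huntingtin deposits to mean that they are hollow. A second antibody lights up their interiors, where the first one's site is probably less accessible. Both observers have equated one site with the whole molecule.

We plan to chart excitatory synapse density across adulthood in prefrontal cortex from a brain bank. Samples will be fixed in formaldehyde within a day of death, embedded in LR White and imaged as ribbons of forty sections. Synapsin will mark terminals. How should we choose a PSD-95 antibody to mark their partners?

This plan also infers quantity from binding in altered material, where a molecule can outlast its recognisable site. The time after death takes the place of cell death or aggregation above. A susceptible antibody would make synapses seem scarce at every age, burying any trend.

Analogy cannot identify that antibody, and masking here is unproven. It is known, however, that K28/43, reliable in mouse and surgical cortex, yields almost no specific labeling in identically processed autopsy cortex. Its siblings K28/77, K28/74 and K28/37 work. Begin with K28/77 and titrate on several of the bank's donors, seeking puncta beside synapsin in consecutive sections. Keep one clone for all ages, and verify any decline with another.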